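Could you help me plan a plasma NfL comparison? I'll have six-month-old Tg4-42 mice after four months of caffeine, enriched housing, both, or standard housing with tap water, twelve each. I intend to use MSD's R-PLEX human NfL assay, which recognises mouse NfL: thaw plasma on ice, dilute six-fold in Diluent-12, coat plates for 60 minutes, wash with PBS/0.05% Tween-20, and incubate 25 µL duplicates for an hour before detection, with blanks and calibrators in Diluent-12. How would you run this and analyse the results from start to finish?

Consider what the NfL experiences on its way to your plate. It leaks from axons and reflects release over days or longer, so a few minutes of handling or a missed caffeine drink should barely move it. It is also robust to a thaw on ice and a few hours of incubation.

In the well, it meets the antibodies alongside mouse plasma proteins that the calibrators lack. These could alter recovery, but six-fold dilution weakens their effect, and a shared bias cancels in group ratios. Distorting your comparison would require interference that differs by treatment, which is unlikely. A dilution series and spike recovery on pooled plasma will confirm this and show whether your samples sit above the quantification limit.

I would run it as planned. Collect EDTA plasma by one method, spin promptly, and store aliquots at −80 °C. Your 96 sample wells plus standards need two plates, so put six mice per group on each, with a shared plasma pool. Thaw, clarify, and dilute 12 µL into 60 µL of Diluent-12. Coat with biotinylated capture antibody, wash, and incubate your duplicates with shaking. Wash, incubate with SULFO-TAG detection antibody for an hour, wash again, add the specified read buffer and read promptly.

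Fit a weighted four-parameter logistic curve, average duplicates and multiply by six. Model log concentration against caffeine, housing and their interaction, including plate, sex if mixed, and cage as a random effect. Report fold changes with confidence intervals against the standard-housed, tap-water group.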